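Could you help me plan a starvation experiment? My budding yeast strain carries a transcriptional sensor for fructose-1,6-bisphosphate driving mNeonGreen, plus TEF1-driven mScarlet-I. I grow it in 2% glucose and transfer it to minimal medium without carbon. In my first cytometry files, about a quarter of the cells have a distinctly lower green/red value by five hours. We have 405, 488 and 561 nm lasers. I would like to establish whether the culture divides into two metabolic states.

Change the readout before collecting more data. Glucose withdrawal strongly acidifies only some cells, and that alone could produce your second peak. Your proteins look matched in the usual pKa tables, but values reported in yeast are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. The fluorescent fraction is approximately 1 / (1 + 10^(pKa − pH)), so a cell at pH 5 keeps around 30% of its green and 90% of its red. Those figures are illustrative, and the controls below test whether the explanation fits your strain. Neither swapping colors nor dividing by a control median will help.

1. Make mScarlet-I the sensor's output, in a strain without the TEF1 red cassette. This is the change that matters most. Recheck its response to a known stimulus, since a new fluorophore can alter sensor performance.
2. Gate out doublets and budding cells. For every remaining event, calculate red fluorescence height / forward-scatter height (FSC-H). Size is a useful, if incomplete, substitute for general expression.
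3. Take constitutive mNeonGreen and constitutive mScarlet-I controls through the same transfer. Check that red rises with FSC-H and that red/FSC-H has one peak. If the green control forms two peaks, your present result cannot be credited to fructose-1,6-bisphosphate.
4. Express pHluorin2 in the new sensor strain, leaving out mNeonGreen because their spectra overlap. Divide green emission excited at 405 nm by that excited at 488 nm. Lower values mean more acidic cells.
5. Sample at about four and eight hours. Fit a two-component Gaussian mixture to the pH signal, assign cells to the groups, and compare their red/FSC-H.

If the difference disappears, you have no support from this sensor for two metabolite levels. If it persists, a metabolite explanation is worth pursuing, bearing in mind that acidic cells tend to survive and regrow less well, and growth also affects reporter levels.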